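A protein biochemist would expect a T7 expression plasmid to be silent in bacteria lacking T7 polymerase. Yet a high-copy one can produce more of a scarce protein than the cell normally holds, possibly through transcription by the host's polymerase.

A geneticist might equally expect a destroyed start codon to eliminate a protein. Some can persist, probably because translation begins at a later codon, and the mutant is wrongly used as a blank. In each case, closing the main route leaves some output.

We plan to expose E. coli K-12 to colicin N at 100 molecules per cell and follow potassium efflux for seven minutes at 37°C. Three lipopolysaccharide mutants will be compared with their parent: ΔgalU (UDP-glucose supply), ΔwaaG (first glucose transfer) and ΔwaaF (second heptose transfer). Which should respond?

One deletion closes only a supply route, and traces of an abundant product can satisfy a sensitive assay. Like the plasmid and the edited gene, ΔgalU probably still yields some product, here the receptor. Counting it as receptor-free would make glucose seem unimportant.

Expect almost wild-type efflux from ΔgalU, and none from the transferase mutants ΔwaaG and ΔwaaF. Growth will not predict this, since ΔgalU and ΔwaaG both appear partly sensitive. Use ΔwaaF as the safest negative control, and verify it by efflux at this dose. Subtract untreated drift, divide initial slopes by the parent's, and classify each strain from at least three independent runs.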